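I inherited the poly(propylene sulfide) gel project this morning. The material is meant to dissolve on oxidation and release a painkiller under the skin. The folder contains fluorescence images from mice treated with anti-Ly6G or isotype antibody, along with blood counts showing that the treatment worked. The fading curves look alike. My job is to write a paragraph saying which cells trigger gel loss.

Ordinarily I would credit whichever cells weren't depleted, but that overlooks how little oxidant might be enough. A trickle of surviving neutrophils could sustain the whole process. I need gel half-lives from burst-deficient gp91phox knockouts and matched controls. I also need explants after irradiation and marrow transplantation, to see whether fading stalls until neutrophils reappear. Persistence in knockouts plus that timing would implicate functional neutrophils, without ruling out macrophages. I can't assume either outcome for this polymer. Today I'll write that depletion changed little and the responsible cells remain unidentified.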